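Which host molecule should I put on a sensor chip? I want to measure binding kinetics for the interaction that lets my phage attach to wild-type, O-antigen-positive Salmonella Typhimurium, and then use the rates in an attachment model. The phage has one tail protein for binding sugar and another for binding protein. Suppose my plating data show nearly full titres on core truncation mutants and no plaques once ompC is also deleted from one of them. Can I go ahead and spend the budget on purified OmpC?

Your only evidence for OmpC comes from a cell without O-antigen, while your model describes cells that have it. Truncating the core removes that covering and can open a route unavailable in wild type. Gifsy-1 uses OmpC on truncated Typhimurium, yet on smooth cells it needs the core's branch galactose and can do without OmpC. If your phage behaves similarly, you would be measuring the wrong interaction.

The most useful check is to delete waaB in the smooth parent, which removes that galactose. Verify by silver staining that O-antigen remains, complement the mutant, and plate on both. Delete ompC in the smooth parent too. Include a complete-core strain lacking O-antigen synthesis genes, and compare its adsorption with that of your truncations, because good plaquing can hide poor binding.

If the waaB mutant resists until complemented and the smooth ompC mutant stays sensitive, put lipopolysaccharide with an intact core on the chip. A sensitive waaB mutant would leave main-chain sugars untested. Hold the OmpC order until you know that smooth cells need it for infection.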